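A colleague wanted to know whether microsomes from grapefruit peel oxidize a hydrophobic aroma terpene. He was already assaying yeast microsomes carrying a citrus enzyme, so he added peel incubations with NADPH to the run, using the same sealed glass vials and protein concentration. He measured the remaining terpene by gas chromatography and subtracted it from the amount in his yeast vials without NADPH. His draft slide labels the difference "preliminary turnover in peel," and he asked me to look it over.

The only vials without NADPH contained yeast microsomes, so background loss in the peel material was never measured. Two preparations can differ in non-metabolic loss by tens of percentage points, even with glass and equal protein. That could account for everything on the slide. Evidence for the effect is slim, and only his own controls can show its size for this terpene.

I advised him to remove the estimate, since calling it preliminary still implies that some turnover occurred. The slide should give the percentage of terpene recovered and state that the fraction metabolized in peel is undetermined.

The repeat needs peel and yeast microsomes, each with and without NADPH, plus a microsome-free blank and non-expressing yeast microsomes with NADPH. He should check time-zero recovery and extract all vials alike. Peel depletion is then 100 × (terpene in peel without NADPH − terpene in peel with NADPH) / starting terpene. A difference within scatter remains unresolved. If background rivals that difference, oxidation products measured against authentic standards should become his main readout.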